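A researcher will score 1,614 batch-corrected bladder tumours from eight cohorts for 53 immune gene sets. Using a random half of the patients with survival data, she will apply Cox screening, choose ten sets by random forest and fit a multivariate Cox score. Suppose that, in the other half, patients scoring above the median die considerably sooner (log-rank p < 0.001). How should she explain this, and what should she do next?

The first thing to consider is whether the score has simply fitted noise. Screening 53 gene sets, selecting ten and fitting their weights gives plenty of opportunity for that, and performance in the training half will be optimistic. However, all those choices are made without the other half's outcomes. Noise fitted in one group would not be expected to separate another at p < 0.001, so overfitting does not explain this result, provided she has not tried several splits and kept the best.

Joint batch correction does let the halves share some expression information. To manufacture a survival association, though, it would essentially need to carry outcome information across, which ordinary correction without survival labels does not do. Any optimism from this is probably small.

A random split also puts the same eight cohorts in both halves, so the score could partly track differences in cohort or stage. Cohort alone would explain the result only if substantial expression differences survived correction and lined up with survival, which is unlikely to be the whole story. Stage could contribute more, because immune and stromal content change with invasion. That would affect how much the score adds to routine pathology, while leaving it prognostic.

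She should therefore explain the result as successful internal validation: immune-related expression carries real prognostic information in these patients. It does not establish that immune activity causes the difference or predicts treatment response, and correlated gene sets mean that the chosen ten may not be uniquely important.

Next, she should freeze the gene sets, coefficients and training-derived cutoff. In the held-out half, she should report the hazard ratio for the continuous score, concordance and calibration, then stratify by cohort and test whether the score improves on stage, grade and age. Finally, she should apply the locked model to an independent cohort, processed separately.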